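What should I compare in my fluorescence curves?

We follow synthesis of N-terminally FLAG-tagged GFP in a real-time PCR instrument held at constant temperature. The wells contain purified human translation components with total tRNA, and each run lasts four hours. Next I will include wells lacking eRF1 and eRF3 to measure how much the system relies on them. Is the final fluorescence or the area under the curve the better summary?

Both could miss the dependence. Given hours, ribosomes lacking release factors seem to continue through stop codons, and GFP with a tail usually still fluoresces.

Recover the well contents afterward and compare them on a FLAG immunoblot, including RNase A-treated portions. Select the gel by multiplying the codons before the next in-frame stop, or the RNA's end, by 0.11 kDa. Your evidence is enlarged, RNase-resistant GFP appearing when the factors are absent.

Support comes mainly from luciferase in one system, and other groups' findings vary, so let your own blot decide.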